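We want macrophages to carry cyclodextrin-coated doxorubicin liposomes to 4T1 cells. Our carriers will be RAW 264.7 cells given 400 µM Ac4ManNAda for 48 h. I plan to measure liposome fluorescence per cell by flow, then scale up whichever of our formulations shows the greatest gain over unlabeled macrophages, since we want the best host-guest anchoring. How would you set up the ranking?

Rank the formulations within one labeled batch. Your labeling itself activates these macrophages, pushing CD86, F-actin and migration near LPS levels, so a gain over unlabeled cells could include altered liposome uptake.

For each formulation, compare cyclodextrin-free liposomes, coated liposomes, and coated liposomes pre-blocked with excess amantadine, matching lipid dose and brightness. This adapts a comparison used for cell targets, so confirm that blocking works on your particles. Expect some binding to survive it. Scale up the formulation with the largest blockable signal above its cyclodextrin-free counterpart, and treat the carriers as activated.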